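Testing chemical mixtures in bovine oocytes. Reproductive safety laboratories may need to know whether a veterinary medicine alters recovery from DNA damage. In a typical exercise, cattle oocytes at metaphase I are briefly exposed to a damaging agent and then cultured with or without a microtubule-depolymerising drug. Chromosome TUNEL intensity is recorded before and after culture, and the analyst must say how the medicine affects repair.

Analysts ordinarily equate lost signal with repair, yet labelling can fade while breaks remain. In mouse oocytes recovering in nocodazole, damaged bivalents become disorganised and can stain below repairing controls. Whether cattle oocytes behave likewise must be tested.

Examine the damaged, drug-recovered group itself, because disorganisation requires both damage and spindle loss and escapes drug-only and time-zero controls. Count its cross-shaped bivalents, and run comet assays alongside. If shape is lost, treat weak staining as probable under-detection. Credit the medicine with improved repair only when the comets agree.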